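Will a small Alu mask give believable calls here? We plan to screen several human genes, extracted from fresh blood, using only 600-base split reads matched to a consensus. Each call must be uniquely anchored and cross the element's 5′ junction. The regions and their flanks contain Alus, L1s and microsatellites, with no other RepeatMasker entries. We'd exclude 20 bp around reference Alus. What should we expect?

Best answer: Errors in the poly(A) tail needn't trouble you, because you're reading the junction at the other end.

A tight, single-family mask can fail when evidence spans long gaps, or when a related family also matches. With Alu, read pairs imply false insertions out to about a fragment length from reference copies, and 7SL RNA loci need their own 200 bp exclusion for every kind of call.

Your evidence, however, is all long, uniquely anchored split reads, which place the junction without any assumption about fragment size. That is just the case in which the wide mask is unnecessary, and your regions have no 7SL entries to exclude. Expect mostly real calls, if few in so small a target. Keep the 20 bp margin and go ahead.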